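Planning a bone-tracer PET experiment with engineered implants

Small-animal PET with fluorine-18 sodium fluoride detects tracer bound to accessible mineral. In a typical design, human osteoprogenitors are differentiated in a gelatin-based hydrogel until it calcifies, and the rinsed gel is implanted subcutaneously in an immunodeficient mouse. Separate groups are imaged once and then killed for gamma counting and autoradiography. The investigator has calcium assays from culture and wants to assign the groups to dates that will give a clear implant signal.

Assign the groups to about weeks 1, 2 and 3, and complete counting and autoradiography by week 3, unless BMP-2 is added at implantation. It seems natural that existing mineral should seed more and reward a longer wait. Under the skin, without an osteoinductive factor, it can instead be resorbed, leaving little or none from about week 5. A late blank image would then reflect a missing target and say nothing about the tracer.

1. Check what the implant will receive. When consulting a published schedule, see whether it involved BMP-2, and follow the untreated control arm if that matches your constructs.

2. Prepare a target that is visible early. Add a supersaturated calcium and phosphate treatment to the osteogenic medium for the first three days of induction. Confirm visibility by CT before surgery and keep that scan as the baseline. A strong baseline does not promise persistence.

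3. Pilot the timing. A design that images each animal once cannot follow an individual implant's decline, so scan a few mice by CT weekly through week 5, using a fixed threshold and a hydroxyapatite phantom.

4. Calculate mineral content as mineralized volume × mean mineral density. Retention is that content divided by the same implant's baseline content. Schedule the last PET group before retention falls substantially, without counting on any growth.

5. Acquire CT with every PET scan, and confirm mineral histologically in the explants.

6. Add BMP-2 at implantation if the target must last or must contain trabecular bone or marrow. Verify the mineral's origin if it matters, since host cells can deposit it and supersaturated medium can precipitate it chemically.

Evidence for this window is limited, and donor, gel and mineral load may shift it, which is why the pilot is needed. It does not apply to bone defects, dense ceramics or constructs that deliver growth factors.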